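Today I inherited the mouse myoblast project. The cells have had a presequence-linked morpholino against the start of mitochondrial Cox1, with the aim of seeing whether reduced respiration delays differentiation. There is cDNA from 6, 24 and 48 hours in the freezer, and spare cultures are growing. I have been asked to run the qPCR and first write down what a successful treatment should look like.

My instinct says unchanged RNA, since morpholinos don't cut. But in cultured human cells, this block can deplete COX1 mRNA quickly and deeply, which doesn't happen with internal-site morpholinos or isolated mitochondria. So I shouldn't call a selective drop toxicity. Lost translation may explain it, though ribosome inhibitors inexplicably lower, raise or spare the message depending on the lab. Transcripts differ, and mice might too, so I must check. I'll measure Cox1 against nuclear and untargeted mitochondrial references, add an internal-site control, and define success by reduced labeling of new COX1 under emetine.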